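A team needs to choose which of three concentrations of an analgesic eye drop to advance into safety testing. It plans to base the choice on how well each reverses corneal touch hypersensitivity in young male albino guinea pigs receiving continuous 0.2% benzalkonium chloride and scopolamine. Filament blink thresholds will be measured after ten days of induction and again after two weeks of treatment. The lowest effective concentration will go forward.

**1. Why could this plan select the wrong concentration?**

There is no hypersensitivity to reverse at its baseline. Users of this model find the corneas nearly numb, swollen and sometimes ulcerated around day 10. They become hypersensitive by day 21 on the same dosing, so even an effective concentration could seem to increase sensitivity.

**2. What schedule should supply the data?**

Arrange veterinary monitoring and humane endpoints, then induce through day 35 as welfare permits. Take the baseline on day 21. Randomize once ulcers have largely healed and animals blink at a longer, softer filament than saline controls, and treat on days 22 to 35. Although it has not been set against alternative timings, this schedule works in practice.

**3. How should the concentration be chosen?**

Compare each group with concurrent untreated model animals, whose sensitivity tends to keep rising. Examine the eyes too, because a harmful concentration can suppress blinking and look potent. Advance the lowest concentration that reduces sensitivity without worsening the corneal surface or nerves.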